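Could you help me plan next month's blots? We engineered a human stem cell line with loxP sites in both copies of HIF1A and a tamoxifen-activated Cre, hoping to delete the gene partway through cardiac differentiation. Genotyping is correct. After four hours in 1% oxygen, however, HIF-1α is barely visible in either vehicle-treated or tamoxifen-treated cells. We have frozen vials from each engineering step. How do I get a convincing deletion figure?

Most people would load more lysate, but that cannot reveal whether the insertions already disabled the gene. In mice, limited evidence indicates that Atf4 MGI:4360510 is null without Cre because its cassette disrupts the first splice donor.

Sequence your insertion junctions, checking the splice sites. Thaw the unedited parent and the floxed clone from before Cre was added, expose both to hypoxia, and lyse them quickly. Divide the clone's signal by the parent's, after background and loading correction. A ratio near zero means rebuilding the allele, while a blank parent means fixing the assay.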